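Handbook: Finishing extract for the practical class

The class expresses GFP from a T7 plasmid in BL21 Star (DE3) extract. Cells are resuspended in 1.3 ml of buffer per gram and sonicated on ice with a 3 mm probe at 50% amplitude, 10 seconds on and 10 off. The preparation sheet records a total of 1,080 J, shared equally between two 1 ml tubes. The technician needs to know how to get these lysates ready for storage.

1. Check the dose, because it determines the treatment. Near 1,070 J/ml, this extract loses activity and benefits from run-off, an hour at 37°C followed by another spin. Here, 1,080 J went into 2 ml, giving the optimal 540 J/ml.
2. Add DTT to 3 mM to maintain reducing conditions, and centrifuge at 12,000 × g for 10 minutes at 4°C to remove debris.
3. Flash-freeze aliquots of the supernatant straight away, as usual, because there is no loss from excessive sonication to recover.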